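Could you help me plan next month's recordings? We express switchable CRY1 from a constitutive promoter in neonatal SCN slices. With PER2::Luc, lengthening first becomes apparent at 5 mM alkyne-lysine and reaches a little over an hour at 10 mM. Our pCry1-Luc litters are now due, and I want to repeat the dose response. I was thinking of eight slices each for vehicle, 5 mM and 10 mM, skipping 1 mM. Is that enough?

The period response to CRY1 depends partly on the reporter line. PER2::Luc alters a CRY1 binding partner, and SCN with native PER2 and pCry1-Luc appears more responsive. Your design could therefore miss the bottom of the curve.

Raise each expected increase by 0.7–1 h. That puts 10 mM near two hours and makes 1 mM likely to work, so restore it.

Make 1 and 10 mM your two primary comparisons with vehicle. For 80% power, use n ≈ 19 × (SD/effect)² + 1. Taking a conservative 0.6 h effect and a 0.5 h SD, you need 15 slices per group. Use 19 at 10 mM, because stronger damping will make some unscorable, and report those losses. Keep 5 mM to describe the middle of the curve.

Treat these figures as a first guess, as the evidence is sparse and the cause unconfirmed. Refine them by running both lines with the same virus lot. Then check persistence across cycles, reversal on washout, and a matching calcium period in the same slices.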